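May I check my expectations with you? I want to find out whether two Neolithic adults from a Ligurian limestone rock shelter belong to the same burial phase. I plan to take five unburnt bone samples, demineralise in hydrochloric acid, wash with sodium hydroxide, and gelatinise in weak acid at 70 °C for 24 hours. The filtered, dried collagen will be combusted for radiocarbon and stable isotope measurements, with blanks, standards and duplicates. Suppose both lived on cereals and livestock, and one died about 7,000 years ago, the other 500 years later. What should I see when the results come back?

With bone this old, the first thing I'd look at is collagen survival, since badly degraded material can skew both dates and isotopes. But 7,000 years is modest for unburnt bone in a temperate limestone shelter, where carbonate buffers acidity, and your extraction removes carbonates and humic acids. Partial loss mainly lowers the yield without shifting the values. I'd expect usable collagen, confirmed by yields above about 1% and atomic C:N ratios of 2.9 to 3.6.

You should then see two clear groups of dates, at roughly 6,100 and 5,700 radiocarbon years BP, calibrating to around 5050 and 4550 BC. With typical errors of 30 to 40 years, each calibrated range should span a century or two, so they won't overlap, and samples from the same person should agree.

Both adults should give roughly −20‰ for δ13C and 8 to 10‰ for δ15N, consistent with cereals and livestock, so no marine reservoir correction is needed. They will come out as burials several centuries apart, belonging to different phases.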